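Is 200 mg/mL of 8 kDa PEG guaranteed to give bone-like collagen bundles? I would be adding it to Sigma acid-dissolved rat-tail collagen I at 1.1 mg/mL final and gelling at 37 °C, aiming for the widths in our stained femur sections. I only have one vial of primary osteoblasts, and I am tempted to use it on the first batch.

No, although it is the right place to start. Leave the PEG out and you get a fine, marrow-like mesh. With your collagen and temperature, 8 kDa PEG at 100% fractional volume occupancy can give long bundles of bone-like thickness. The catch is that 200 mg/mL is only an estimate of that occupancy, based on a 2.5 nm hydrodynamic radius, and you have particular widths to hit.

Bracket it without cells, for example at 150, 200 and 250 mg/mL final, plus a PEG-free gel. Make each stock at double strength in PBS and add an equal volume of 2.25 mg/mL collagen at pH 7.5. After an hour in the incubator and two PBS washes, compare reflectance images with your femur sections using the same analysis. Don't move to a bigger PEG for thicker bundles, because at equal occupancy the fibers get smaller.

Also measure stiffness, which can increase around fivefold, and test viability with spare cells, since embedding in PEG brings osmotic stress. Leave your vial frozen until one condition passes those checks.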